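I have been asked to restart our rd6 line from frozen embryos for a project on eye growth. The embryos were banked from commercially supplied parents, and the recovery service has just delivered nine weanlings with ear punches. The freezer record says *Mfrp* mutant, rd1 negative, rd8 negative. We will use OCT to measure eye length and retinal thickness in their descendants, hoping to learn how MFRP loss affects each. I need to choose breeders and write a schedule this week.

First I will test all nine for *Pde6b* rd10, before any of them is paired. The freezer record does not cover it. An rd1 assay interrogates exon 7, so an animal with rd10 in exon 13 passes as wild-type. This allele has turned up in commercially sourced rd6 mice, and freezing would have preserved whatever the parents passed on.

I will amplify exon 13 from each punch and order Sanger reads across c.1678C>T (p.R560C). Reading the coding strand, I want a lone C. Superimposed C and T peaks mean one copy, and a lone T means two. I will repeat rd6, rd1 and rd8 on the same DNA and freeze the remainder.

Could I just scan the weanlings instead? No, because carriers have no detachment to give them away. If I paired two, roughly a quarter of their pups would lack a visible outer nuclear layer by six weeks, and I would blame that damage on MFRP.

My breeders must therefore be rd6 homozygotes with none of the other three alleles. If too few qualify, I will get replacements or mate a carrier to a noncarrier and keep the clean rd6 homozygotes. Any mouse imported later gets all four tests.

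Next I will book OCT for the first litters at four and six weeks, since four tests cannot cover every gene. A subset with detached or very thin retinas would suggest another mutation. I will stay alert in later generations, when hidden carriers may first meet.

If such pups remain unexplained, I will request roughly 30-fold genomes from affected and unaffected relatives, filter under recessive and dominant inheritance, rank coding changes first, and confirm them in further mice.

The warning rests on a single colony, and my embryos may well be clean. One more amplicon each will settle it.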